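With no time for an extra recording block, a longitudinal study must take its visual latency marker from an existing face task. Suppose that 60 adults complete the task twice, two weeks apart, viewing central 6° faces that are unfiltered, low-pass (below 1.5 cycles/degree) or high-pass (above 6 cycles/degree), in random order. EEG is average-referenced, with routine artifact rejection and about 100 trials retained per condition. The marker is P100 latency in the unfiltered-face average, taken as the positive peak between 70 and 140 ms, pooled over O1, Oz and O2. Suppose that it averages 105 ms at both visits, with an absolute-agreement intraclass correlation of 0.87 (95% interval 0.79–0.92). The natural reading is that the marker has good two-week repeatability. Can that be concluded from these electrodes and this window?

Recording P100 at O1, Oz and O2 is a convention from checkerboard stimulation, where it works because a single positive peak dominates the occipital scalp near 100 ms. The issue is whether faces preserve that condition.

Spatial frequency is the first concern. Fine detail can evoke an early midline negativity that overlaps P100 and displaces its apparent peak, which could matter for the high-pass faces, although results with such faces differ between labs. However, the marker uses only unfiltered faces, which retain the coarse contrast expected to drive a clear positivity. Random ordering also prevents carry-over from filtered trials from differing systematically between visits.

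Location comes next. The response to faces can be larger at more lateral sites, but a central 6° image strongly stimulates cortex near the occipital pole, and latency need not be measured at the amplitude maximum. Averaging 100 trials reduces random noise about tenfold.

The window could fail by truncating the peak or admitting a competitor. Yet the mean lies 35 ms from either boundary, the N170 has the opposite polarity, and the next major positivity is expected well after 140 ms. Peaks picked at random would also average 105 ms, but their correlation across visits would be near zero. Frequent switching between peaks would likewise be hard to reconcile with 0.87.

Finally, an absolute-agreement coefficient penalizes systematic shifts as well as individual inconsistency, and even its lower confidence limit of 0.79 exceeds the conventional 0.75 threshold for good reliability. The peak need not share the generators of the checkerboard P100, since the claim concerns only repeatability.

These electrodes and this window therefore support the conclusion that unfiltered-face P100 latency has good two-week repeatability in this task.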